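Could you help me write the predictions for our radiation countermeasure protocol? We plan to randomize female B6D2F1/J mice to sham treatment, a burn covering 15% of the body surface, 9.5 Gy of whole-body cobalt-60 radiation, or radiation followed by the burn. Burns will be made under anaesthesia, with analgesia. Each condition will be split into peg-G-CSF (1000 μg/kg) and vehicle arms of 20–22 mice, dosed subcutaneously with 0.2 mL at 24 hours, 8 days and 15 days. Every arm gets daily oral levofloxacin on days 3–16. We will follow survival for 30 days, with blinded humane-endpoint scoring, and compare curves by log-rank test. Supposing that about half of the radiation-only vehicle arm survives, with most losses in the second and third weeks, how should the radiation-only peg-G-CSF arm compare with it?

The radiation-only peg-G-CSF arm should survive better than its vehicle arm. Against about 50% survival with vehicle, a reasonable rough prediction is 75–95% at day 30, although the direction is more certain than the size. The curves should run together for the first week or so, separate during the second and third weeks, and then level off.

Deaths in that window after 9.5 Gy mainly reflect marrow failure, with infection and bleeding as neutrophils and platelets fall. A dose that half the animals survive leaves progenitors capable of responding. Peg-G-CSF started at 24 hours drives their proliferation and granulocyte maturation, shortening severe neutropenia during the period of greatest risk. Levofloxacin reduces infection in both arms but does not restore the marrow, so there is still room for benefit.

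Could the injections themselves alter survival in such fragile mice? To mimic a drug effect, handling or fluid would have to differ between arms, and both receive the same volume on the same days. To mask one, they would have to push survival towards zero or 100%, and your 50% vehicle figure already includes their influence. Three brief injections of 0.2 mL, each roughly 1% of body weight, are also minor beside two weeks of daily oral dosing. They do not change the prediction.

For the protocol, you could write: “After 9.5 Gy alone, peg-G-CSF is expected to increase 30-day survival from approximately 50% to 75% or more, principally by reducing deaths during the second and third weeks.” With 20–22 mice per arm, the log-rank test has roughly 80% power if treated survival is near 90%, while a smaller true benefit could fall short of significance.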